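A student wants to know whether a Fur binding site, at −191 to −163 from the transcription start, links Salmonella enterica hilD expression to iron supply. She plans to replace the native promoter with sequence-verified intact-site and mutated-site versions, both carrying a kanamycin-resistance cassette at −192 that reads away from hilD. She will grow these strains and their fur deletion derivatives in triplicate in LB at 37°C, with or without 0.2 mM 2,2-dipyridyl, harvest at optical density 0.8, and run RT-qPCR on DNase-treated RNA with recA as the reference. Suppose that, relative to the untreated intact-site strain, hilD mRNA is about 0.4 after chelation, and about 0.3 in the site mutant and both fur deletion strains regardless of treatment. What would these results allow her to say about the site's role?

Let's start with what we'd expect if iron-loaded Fur activates hilD through this site. Removing iron, Fur or the site should each lower the mRNA, and once Fur or the site is gone, removing the others should add little. We see chelation take the intact strain from 1 to 0.4, while the site mutant and both deletions sit at 0.3. The slightly higher chelated value fits a little Fur remaining metal-loaded.

We might worry about the cassette, since it sits right against the site and could change local supercoiling or H-NS occupancy. But it reads away from hilD, so read-through is unlikely, and it occupies the same position in every strain we compare. To mislead us, it would have to create a response that depends on iron, Fur and those particular bases. A shift in baseline is much more plausible, and that would leave our comparisons intact. We would need an unmarked wild type only to claim that the native response is exactly the same size.

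Could the mutation simply cripple the promoter, leaving it unable to respond to anything? The site is far upstream of the −35 and −10 elements, and 0.3 is less than two cycles below the control, so we are unlikely to have hit a detection floor. More tellingly, the mutation costs about threefold when Fur is present and nothing when Fur is absent. General promoter damage should lower expression in both backgrounds.

So she can say that, in these constructs and growth conditions, the site is required for the roughly threefold, Fur-dependent activation of hilD expression when iron is available, and that it accounts for essentially all of the observed chelation response. The remaining 30% or so needs neither Fur nor the site. This is good genetic evidence that Fur acts through this sequence, although physical occupancy would be shown by a binding assay.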